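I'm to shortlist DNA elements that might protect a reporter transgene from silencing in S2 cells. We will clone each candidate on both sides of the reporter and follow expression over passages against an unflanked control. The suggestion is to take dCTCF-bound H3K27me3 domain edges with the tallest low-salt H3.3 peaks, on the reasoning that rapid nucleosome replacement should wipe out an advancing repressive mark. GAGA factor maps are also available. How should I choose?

What catches my eye is that the candidates are dCTCF-bound edges, scored by low-salt H3.3. In S2 cells, that is just where the average H3.3 peak coincides with a dip in metabolic labeling of new histones, slightly to the active side of the edge. Several other boundary classes share the pattern, while at GAGA factor sites both signals go up. H3.3 abundance reflects removal as well as deposition, so choosing the tallest peaks would not show that I had chosen rapid replacement.

I'll start by renaming the score "H3.3 enrichment." Since our rationale depends on turnover, I'll then obtain S2 CATCH-IT labeling and a nucleosome density profile. I need density next to labeling because these positions are short of nucleosomes, which could itself weaken the signal.

Next I'll group the edges by proteins bound within 1 kb, so that dCTCF and GAGA factor edges can't blur each other. I'll orient them alike and average the three tracks across each group and its flanks. In groups where H3.3 rises and labeling doesn't, H3.3 gets no vote on turnover.

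Finally, I'll draw the candidates meant to test our replacement idea from groups whose labeling rises, which I expect to include the GAGA factor edges. Any dCTCF edges will go on the list as H3.3-enriched boundary elements, without a claim of fast exchange.

Is this sure to give me a working barrier? No. I can rely on the contrast between the class averages in S2 cells, and on labeling with density as a workable readout. But an average doesn't establish how a single element behaves, and neither the H3.3 peak nor the labeling pattern is established as something that stops H3K27me3 from spreading. Each fragment is only worth a try, with the reporter comparison as its check.

I'll clone candidates from both groups and keep those that hold expression better than the unflanked control.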